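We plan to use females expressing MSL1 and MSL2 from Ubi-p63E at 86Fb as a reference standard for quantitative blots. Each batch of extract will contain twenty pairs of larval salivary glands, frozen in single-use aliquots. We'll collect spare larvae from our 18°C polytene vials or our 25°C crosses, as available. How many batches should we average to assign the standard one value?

Freeze-thaw damage is the usual concern with a standard, but your single-use aliquots take care of that. I'd look instead at treating differently reared animals as replicates. When a growth condition shifts protein abundance, the batches form two populations, and more sampling only sharpens an average that describes neither.

Here, a batch richer than its assigned value would make every sample measured against it look too low, and a poorer batch would do the opposite. Opening a new batch could pass for a biological change.

Expect the polytene vials to give the richer extract. Unlike typical GAL4/UAS products, these two Ubi-driven proteins are more plentiful at 18°C than at 25°C. The mechanism is unknown, and there is no established correction factor.

Choose one rearing temperature and one copy number for the standard. Start with three independent rearings, measure both proteins against a twofold dilution series, and let their scatter tell you whether you need more. If you must use both sources, calibrate them separately on the same blot, normalised to a loading control, and label every aliquot with its rearing temperature.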